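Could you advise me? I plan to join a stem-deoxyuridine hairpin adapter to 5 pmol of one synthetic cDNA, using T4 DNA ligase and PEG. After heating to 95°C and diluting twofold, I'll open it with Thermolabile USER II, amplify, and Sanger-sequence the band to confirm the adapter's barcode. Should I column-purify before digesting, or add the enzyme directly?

Your enzyme would be working among an earlier step's leftovers, which can suppress a reaction, much as small solutes in plasma hold back a protease digesting it. Indeed, USER II opens only about 10% of product in a heated ligation, probably through carryover, against about 86% after purification. That is why libraries need a column first.

For this to spoil a result, though, the answer must depend on how many molecules open. You have one abundant template and want only its sequence. A tenth of your ligated product is far more than PCR needs, and it carries the same barcode as the rest. Add the enzyme directly, incubate for 15 minutes at 37°C, and amplify.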